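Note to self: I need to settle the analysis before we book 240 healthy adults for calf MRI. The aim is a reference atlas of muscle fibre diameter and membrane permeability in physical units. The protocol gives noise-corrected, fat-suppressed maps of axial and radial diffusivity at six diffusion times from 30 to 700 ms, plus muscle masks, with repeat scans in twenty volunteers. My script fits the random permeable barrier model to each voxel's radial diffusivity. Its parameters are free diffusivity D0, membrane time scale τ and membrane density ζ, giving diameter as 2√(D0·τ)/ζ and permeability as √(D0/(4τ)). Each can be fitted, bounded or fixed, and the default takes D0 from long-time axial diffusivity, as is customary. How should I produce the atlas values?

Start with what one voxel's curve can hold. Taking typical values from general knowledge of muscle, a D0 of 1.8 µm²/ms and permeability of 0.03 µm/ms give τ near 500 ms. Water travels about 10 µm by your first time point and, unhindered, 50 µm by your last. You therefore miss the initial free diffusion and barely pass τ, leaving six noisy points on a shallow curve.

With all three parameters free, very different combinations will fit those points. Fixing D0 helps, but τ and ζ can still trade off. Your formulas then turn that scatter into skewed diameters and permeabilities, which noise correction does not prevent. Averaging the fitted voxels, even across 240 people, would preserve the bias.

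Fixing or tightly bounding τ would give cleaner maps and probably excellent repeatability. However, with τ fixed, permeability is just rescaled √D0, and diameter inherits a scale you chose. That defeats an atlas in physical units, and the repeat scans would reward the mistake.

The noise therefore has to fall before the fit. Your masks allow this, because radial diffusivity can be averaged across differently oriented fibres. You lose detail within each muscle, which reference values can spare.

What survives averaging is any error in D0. Is axial diffusivity the quantity the model needs? Its D0 describes movement across the fibres with the membranes removed. Muscle cells are packed with aligned filaments, which hinder sideways movement more than lengthwise movement, over distances water covers well before 30 ms. I therefore expect the axial value to be too high.

The fit would blame that excess on membranes. If the true D0 is 1.6 and your earliest radial value is 1.4, assuming 1.8 doubles the drop to be explained. That calls for more membrane acting sooner, so ζ rises and τ falls, making diameter too small and permeability too large. Repeat scans would reproduce the error faithfully.

D0 should therefore come from the radial data. Average radial diffusivity over a large muscle region in each person and fit all three parameters freely. Take the cohort's ratio of fitted D0 to long-time axial diffusivity, then fit each muscle's averaged curve with D0 fixed at that ratio times its axial value, leaving τ and ζ free.

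Scan the twenty repeat volunteers first, and book the rest once the ratio proves well determined across visits. Publish the values as model estimates, showing how they move when D0 shifts by 10%. I would trust diameter more than permeability, which rests on a weakly constrained τ and should not be read physiologically.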